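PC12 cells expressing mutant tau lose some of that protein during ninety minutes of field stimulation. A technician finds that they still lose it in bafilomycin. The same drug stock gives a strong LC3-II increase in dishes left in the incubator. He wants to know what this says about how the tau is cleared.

**1. Has he excluded autophagy?**
He has not. Stimulation can remove most of bafilomycin's LC3-II signal, so incubator dishes cannot vouch for stimulated ones. How widely this happens is unknown.

**2. What should he run?**
He should compare normalized LC3-II in vehicle-sham, bafilomycin-sham and bafilomycin-stimulated cultures. The drug stays on, and all are collected at the last pulse, before LC3-II can reaccumulate.

**3. Which outcome makes the tau loss informative?**
LC3-II must climb with bafilomycin and remain comparably high under stimulation. A slide toward vehicle levels leaves autophagy a candidate.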